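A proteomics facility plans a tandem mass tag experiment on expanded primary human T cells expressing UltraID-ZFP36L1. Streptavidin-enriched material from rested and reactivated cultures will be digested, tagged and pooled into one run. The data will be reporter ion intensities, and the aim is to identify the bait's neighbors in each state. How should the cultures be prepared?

Write a bait channel as background B plus bait-dependent labeling L. Its ratio to control is roughly (B + L)/B, which approaches one when L is small. Multiplexing happens after harvest, so it cannot supply missing L.

In these cells, 50 µM biotin for 10 minutes leaves no clear L, although it suffices in FLYRD18. The mechanism is uncertain, but more biotin for longer makes labeling detectable. Therefore verify expression, reserve channels for UltraID-GFP and no-added-biotin cultures in each state, and label with 500 µM for 16 hours at 37°C.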